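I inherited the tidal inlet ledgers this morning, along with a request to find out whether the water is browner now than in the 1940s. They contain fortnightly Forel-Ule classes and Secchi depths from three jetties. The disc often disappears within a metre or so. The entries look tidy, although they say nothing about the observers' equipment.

Before fitting anything, I need to know whether those observers could record brown. With only Forel vials (1-11), their numbers would look fine, and adding Ule vials (12-21) would manufacture a trend.

I'll count each year's samples with Secchi depths up to about 2 m, then multiply by the fraction of similar samples reaching 12 in full-scale years. If that predicts many high readings and I find hardly any, I'll drop the whole period and start where they appear consistently. That's only an inference, so I'll also compare periods at matching transparency, jetty and season.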